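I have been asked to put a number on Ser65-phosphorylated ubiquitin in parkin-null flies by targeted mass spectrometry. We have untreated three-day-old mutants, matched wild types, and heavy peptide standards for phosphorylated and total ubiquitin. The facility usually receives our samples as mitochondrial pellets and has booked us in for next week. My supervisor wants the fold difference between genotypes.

A peptide peak comes from whatever survived sample preparation, and a mitochondrial pellet holds only what stayed up in a slow spin and came down in a faster one. In these mutants, pS65-Ub sits mostly on swollen, disrupted muscle mitochondria. They probably sediment abnormally, though their fate is unproven. Such a pellet can miss most of the increase, and standards added afterwards cannot correct for that.

So I will dissolve the membranes before throwing anything away. I will bead-beat whole flies in cold RIPA with protease and phosphatase inhibitors, rest them on ice for 10 minutes, and clear at 21,000 × g for 5 and then 10 minutes. Next I will remove detergent, digest, add the standards, reserve a portion for total ubiquitin, and enrich phosphopeptides from the rest.

First, though, I should blot the lysates alongside a Pink1-null control. Young wild types may fall below the instrument's quantification limit, since detecting their trace takes milligrams of mitochondria. In that case, I will report the fold difference as a lower bound.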